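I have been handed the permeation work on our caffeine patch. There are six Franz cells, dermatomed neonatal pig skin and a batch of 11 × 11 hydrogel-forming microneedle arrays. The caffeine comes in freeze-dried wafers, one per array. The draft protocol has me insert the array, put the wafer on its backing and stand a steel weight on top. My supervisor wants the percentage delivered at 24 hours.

My first question is whether that weight will keep the needles in long enough to swell. I know this becomes a problem when the donor is filled with a liquid such as PEG 400. The backing then has to stay exposed, and a loose, permeable weight can let the array lift. Cut off from the skin's water, the needles stay unswollen and deliver nothing. For that job I would clamp a rigid open grid over a thin spacer.

But my caffeine is in a wafer. A solid reservoir sits beneath the weight and passes the load straight to the array, and no pool of formulation has to flow through the restraint. I have no reason to order grids.

I will follow the draft. I will support the skin on dental wax, press each array in for 30 seconds, add the wafer and weight, and assemble and seal the cells. I will sample under sink conditions, look over the needles at the end as usual, and divide cumulative caffeine by the wafer's content.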